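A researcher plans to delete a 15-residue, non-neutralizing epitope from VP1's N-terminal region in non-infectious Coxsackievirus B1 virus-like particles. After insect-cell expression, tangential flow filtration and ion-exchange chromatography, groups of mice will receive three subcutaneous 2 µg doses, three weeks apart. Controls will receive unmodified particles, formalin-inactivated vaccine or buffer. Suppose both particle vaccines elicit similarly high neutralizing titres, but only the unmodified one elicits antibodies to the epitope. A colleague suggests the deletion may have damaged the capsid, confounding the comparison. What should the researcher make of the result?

Let's put the colleague's idea on the board and ask what it predicts. The VP1 N-terminal region lies largely inside the native enterovirus capsid and becomes exposed when the particle expands. It makes internal contacts, so a deletion could plausibly affect assembly or stability. If the damage were substantial, we would expect poorer particle recovery and, above all, weaker neutralizing responses, because the major neutralizing sites depend on properly folded surface loops and often span neighbouring subunits.

Now we set the observation beside that prediction. At the same dose and schedule, the modified particles elicit neutralizing titres as high as the unmodified ones. The response that disappears is the one directed at the sequence we removed. We need no capsid damage to explain that, since even a perfectly assembled particle cannot present an epitope it lacks. For damage to overturn our reading, it would have to compromise the relevant antigenic surface, and the titres argue against that.

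Could three doses bring both groups to a plateau and hide a partial defect? They could conceal a modest difference in stability or potency per microgram, so we shouldn't claim that the particles are physically identical. Electron microscopy, sizing, thermal stability and a dose titration would address that if it matters for development. Such a difference would still leave the finding at this regimen intact.

We should therefore take the result at face value. The deletion removed a non-neutralizing antibody target while preserving the ability to induce strong neutralization, and nothing here indicates confounding capsid damage. The epitope is dispensable for that response under these conditions. We haven't shown that deleting it improves neutralization or protection, which would need separate evidence.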